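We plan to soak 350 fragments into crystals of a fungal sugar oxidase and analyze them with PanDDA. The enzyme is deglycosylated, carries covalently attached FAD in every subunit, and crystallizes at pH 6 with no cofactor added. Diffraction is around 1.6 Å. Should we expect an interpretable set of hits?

Whenever software labels every outlier in a big collection as interesting, mundane mismatches can outnumber real finds. That is how RNA sequencing acquires imaginary introns, when imperfect reads get split across neighbouring repeats. Your "no cofactor added" brings to mind the crystallographic version, where a vacant cofactor site leaves loops mobile and PanDDA fills with false events, even at high resolution. Such proteins should usually be crystallized with saturating cofactor.

That problem requires a vacant site, though. Your FAD is bonded to every subunit and cannot wash out, so these are already holo crystals, and extra FAD has nothing to fill.

Expect an ordinary screen, with a hit rate that depends on your pockets and library. Go ahead as planned.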